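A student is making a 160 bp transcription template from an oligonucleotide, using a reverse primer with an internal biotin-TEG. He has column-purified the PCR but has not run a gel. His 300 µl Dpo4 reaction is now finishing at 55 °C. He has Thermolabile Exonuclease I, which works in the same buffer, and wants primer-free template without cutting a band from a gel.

**1. Can he add the exonuclease to this tube?**

He should not, because columns can let primers through and he has not checked. At 37 °C, primers can pair through short matches, and Dpo4 can extend them into double-stranded dimers that resist digestion. Direct addition is appropriate only when sensitive denaturing PAGE detects no primers.

**2. What should he do instead?**

Above all, he should column-purify at once to remove polymerases and dNTPs, since Dpo4 survives brief heating. He then makes the eluate up to 100 µl in 1X ThermoPol buffer and adds 0.5 µl of exonuclease. After 4 minutes at 37 °C, he holds it on ice, heats it for 1 minute in a block already at 80 °C, and repurifies with two washes, eluting in 10 mM Tris-HCl, pH 8.0.

**3. Would an absent primer band prove success?**

No, because extension also consumes primers. He should compare pre- and post-digestion samples on native and denaturing gels. A new band between primer and template calls for gel purification or a fresh preparation.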